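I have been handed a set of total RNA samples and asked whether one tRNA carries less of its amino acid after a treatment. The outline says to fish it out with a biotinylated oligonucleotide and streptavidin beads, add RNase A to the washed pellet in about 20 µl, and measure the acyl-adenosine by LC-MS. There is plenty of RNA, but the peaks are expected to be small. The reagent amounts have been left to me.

My instinct is to be generous with beads so that nothing escapes. But those beads will still be there during digestion, and I only see product that reaches the liquid. Once the probe is covered, doubling the pellet could throw away more than half my signal for almost no extra capture. Poorer digestion is the likely reason, though sticking or trapping could contribute.

So I need the supplier's oligonucleotide capacity first. My starting mass in mg will be 1.25 × pmol of probe ÷ capacity in pmol/mg. If low capacity makes that a bulky pellet, I will test less probe. If peaks are faint, I will load more RNA.

This rule rests on little evidence, and my beads may differ. I will divide one preparation among half, once and twice the calculated mass, three tubes each, and keep the smallest that gives nearly full signal. For that comparison I need summed isomer area over internal standard area, multiplied by supernatant volume over aliquot volume.

After that, bead mass and RNA input stay fixed. Otherwise I could report a recovery difference as a treatment effect.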